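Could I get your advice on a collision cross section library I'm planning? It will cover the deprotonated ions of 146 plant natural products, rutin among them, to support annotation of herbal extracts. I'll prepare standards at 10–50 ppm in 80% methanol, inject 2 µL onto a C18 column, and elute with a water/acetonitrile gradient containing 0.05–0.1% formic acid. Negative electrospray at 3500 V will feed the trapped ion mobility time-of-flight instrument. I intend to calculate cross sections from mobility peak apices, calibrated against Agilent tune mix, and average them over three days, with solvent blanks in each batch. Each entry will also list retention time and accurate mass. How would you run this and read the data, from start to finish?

Following rutin from the vial, I have roughly 30–160 pmol per injection. Column losses would only reduce intensity, but that load can encourage dimers and overfill the mobility trap, shifting apices. In the spray, rutin becomes [M−H]⁻ at m/z 609.146, potentially alongside its formate adduct at 655.152 and dimer at 1219.299.

I might expect accurate mass to separate these, but mobility is measured first. A fragile cluster can traverse the trap intact, then shed formic acid or its partner and arrive as 609.146, carrying the cluster's mobility. That is likely for some of these compounds, and the error could be several percent for adducts and tens of percent for dimers, against roughly 1% repeatability. Blanks, tune mix and three-day averaging would all miss it. Different deprotonation sites can also give genuine multiple peaks.

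I would therefore calibrate daily, but inspect every mobilogram before accepting its apex. I'd overlay the [M−H]⁻, adduct and dimer traces, treating aligned peaks as suspected cluster fragments, then check with tenfold dilution, gentler post-trap transfer and a formate-free run. I'd average only confirmed, matching peaks, list persistent monomer forms separately with retention time and mass, and flag cluster-derived values. Expect several peaks for some standards, with the tallest not necessarily correct.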